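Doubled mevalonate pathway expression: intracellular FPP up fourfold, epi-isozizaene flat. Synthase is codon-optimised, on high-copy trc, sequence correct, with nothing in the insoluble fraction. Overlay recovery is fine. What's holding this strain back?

The synthase step is limiting, most likely because even high-copy trc makes too little enzyme. Move the synthase alone to T7, in a DE3 version of your strain to supply T7 RNA polymerase. Compare titre and FPP against trc in that host. An empty insoluble fraction does not show good expression, so also run the soluble fractions beside an empty-vector control, blotting if tagged.

1. A band still faint under T7 suggests poor translation initiation, which codon optimisation can miss. Screen stronger ribosome binding sites, make the first 10 to 15 codons AT-rich, or add an N-terminal MBP or SUMO fusion.
2. A strong band with FPP still high points to poor folding or slow turnover, typical of sesquiterpene synthases. Assay lysate with FPP and 10 mM magnesium chloride, and try induction at 20 to 25 °C to improve the active fraction. If that fails, screen homologues or an FPP synthase fusion.

Return mevalonate expression to its earlier level meanwhile, because excess FPP inhibits mevalonate kinase, is toxic and selects for non-producers.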